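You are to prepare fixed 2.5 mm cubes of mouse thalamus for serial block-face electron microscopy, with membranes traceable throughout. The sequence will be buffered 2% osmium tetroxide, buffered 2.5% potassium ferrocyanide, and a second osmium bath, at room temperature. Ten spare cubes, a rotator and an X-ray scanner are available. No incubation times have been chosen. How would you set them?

Model answer. These baths cross the same distance, but they do not all add material. For one that also takes material away, more time helps the interior at the expense of the exterior, so the acceptable duration has an upper bound as well as a lower one.

The first osmium bath can be scaled from 22 hours at 4 mm, giving about nine hours. Ferrocyanide is the step with two bounds, and missing either would cost traceable membranes. Too little leaves weak central contrast, whereas too much removes osmium from the surface inward and can ultimately disintegrate the cube.

Those bounds cannot be calculated. Reports of damage beyond about 12 hours coexist with good staining of 2 mm brain after 17–22 hours and more osmium.

If a validated protocol fitted, I would follow every step. Failing that, I would confirm osmium penetration, then put two cubes each into ferrocyanide for 1.5, 6, 12, 18 and 24 hours, processing them alike afterwards. Because X-ray density does not establish membrane contrast, I would judge edge and core by electron microscopy and select the earliest time satisfactory in both.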